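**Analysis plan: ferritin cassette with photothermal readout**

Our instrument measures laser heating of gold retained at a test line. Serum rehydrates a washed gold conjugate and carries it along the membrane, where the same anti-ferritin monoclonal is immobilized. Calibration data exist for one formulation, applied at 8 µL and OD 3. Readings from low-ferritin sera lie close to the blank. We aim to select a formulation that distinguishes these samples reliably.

We will not assume that more detector helps, because it may cover ferritin's capture epitopes before the line, whatever the readout. Loadings of 0.5, 1, 1.5 and 2 times the minimum that stabilizes gold against salt will be crossed with OD 0.5, 1, 2, 4, 6 and 8, all at 8 µL. Duplicate low-ferritin sera and blanks will be mapped against both factors. We will select the strongest stable condition with clean blanks, extending the grid if an edge wins. Because findings differ between laboratories, replicated dilutions will verify any improvement.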